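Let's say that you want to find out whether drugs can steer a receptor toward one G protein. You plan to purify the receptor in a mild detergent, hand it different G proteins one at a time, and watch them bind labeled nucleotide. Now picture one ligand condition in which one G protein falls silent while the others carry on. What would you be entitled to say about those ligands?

You could say that the response is absent in that detergent. To say more, you have to change what surrounds the receptor. Running it again won't do, and neither will another positive control, because they all sit in the same micelles.

Keep truncated human mGlu5 in mind. In LMNG with cholesteryl hemisuccinate, the allosteric agonist VU0424465 turns on Gq and Gs. Add glutamate, and Gs goes quiet while Gq gets stronger. It looks like perfect selectivity. But in lipid bicelles, those same two ligands turn on Gs. The reason is still unsettled.

So split your preparation, and put half into 12% bicelles of DMPC and CHAPSO at 2.8 to 1. That works for this mGlu5 construct. For another receptor, start there and check that it stays active. Test the G proteins with no ligand, single ligands and the combination, and include a receptor-free bicelle blank.

If the silent response returns, abandon the claim of exclusion, and measure any remaining bias by comparing G protein response ratios between ligand conditions in lipid.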